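A pass mark modelled on typical successes rejects the atypical ones. Soil-kit DNA from phenolic-rich roots can fail ultraviolet purity standards and still give a fungal PCR product, because contaminants that absorb light need not stop the enzyme. Only a trial reaction shows whether the extract is usable.

Likewise, software that finds antibiotic resistance genes can hide a nearly identical variant scoring just below its cutoff, so carriers go uncounted unless someone inspects the weaker hits. Both screens demand something that a real positive can lack.

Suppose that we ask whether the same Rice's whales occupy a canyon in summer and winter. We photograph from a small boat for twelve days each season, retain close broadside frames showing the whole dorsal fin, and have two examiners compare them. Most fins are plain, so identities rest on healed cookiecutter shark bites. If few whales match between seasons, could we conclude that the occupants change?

Here too, a stand-in for usefulness removes evidence untested, with the broadside rule as the purity standard and angled photographs as the hidden variants. That rule suits fin outlines. Healed bites are depressions, and can show better obliquely, probably through shading. A resident could therefore receive two identities, exaggerating turnover by an unknown amount.

Before concluding anything, restore every frame with readable detail, whatever its angle or distance. Grade body marks on focus and contrast alone, and add angle and fin visibility only in a separate fin grade. Then repeat the seasonal comparison, requiring both examiners to agree on multiple body marks for each plain-finned whale.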